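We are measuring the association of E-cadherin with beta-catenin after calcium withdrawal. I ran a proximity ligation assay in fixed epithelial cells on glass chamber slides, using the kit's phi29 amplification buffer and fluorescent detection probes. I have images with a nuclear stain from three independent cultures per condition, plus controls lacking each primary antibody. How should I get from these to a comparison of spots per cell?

A hasty verdict would reject your images because the amplification used ordinary buffer on a glass slide, and that would waste a sound experiment. The concern belongs to circles anchored directly on streptavidin-coated glass. Their products spread out, turn faint and develop several peaks, and 15% PEG 4000 during synthesis restores about one spot per circle.

Your products grew within fixed cells, so they had no streptavidin surface to spread over. There is no established gain from PEG in cells, though that evidence is still preliminary. Keep the kit buffer and analyze what you have.

Outline the cells, using the nuclei as starting points. Set a spot threshold with the help of the antibody omission controls and hold it constant across conditions. Check that spots remain separable at crowded junctions, count them per cell, and calculate a mean for each culture. Compare conditions with cultures as the replicates, showing the controls alongside. Report a relative change in proximity signal, since only some protein pairs give rise to a circle.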